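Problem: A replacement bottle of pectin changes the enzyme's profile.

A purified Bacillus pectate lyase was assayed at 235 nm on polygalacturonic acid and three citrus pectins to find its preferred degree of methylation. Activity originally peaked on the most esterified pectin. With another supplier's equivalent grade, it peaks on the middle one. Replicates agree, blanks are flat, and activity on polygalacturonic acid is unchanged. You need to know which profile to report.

Likely cause: Equivalent grades can differ greatly in chain length, which may predict activity better than methylation does. Lyases are often faster on short chains, so a fragmented product can create a false peak. Labels can also be wrong. Hold both profiles until you complete these steps.

1. Expand to about fifteen pectins, including both bottles, polygalacturonic acid and other products of overlapping methylation. Omit rhamnogalacturonans, which have a different backbone.

2. Most importantly, run size-exclusion chromatography on every product with pullulan standards. Record apparent number-average molecular weight (Mn), and flag broad or low-mass peaks.

3. Assay galacturonic acid (GalA) colorimetrically. Saponify, then express released methanol and acetate as molar percentages of GalA to obtain the degrees of methylation (DM) and acetylation (DA).

4. Repeat the initial rates under uniform conditions, starting at 0.5 mg/mL pectin, pH 8 and 1 mM calcium.

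5. Convert predictors to z = (value − mean)/SD. Fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA, and compare the size and methylation effects. If products are few, drop DA first, particularly below about 4%.

6. Confirm that DM and Mn are not strongly correlated, and refit without each product in turn. Replicate wells are not extra substrates. With only a handful of products, compare similarly sized ones instead of fitting.

7. Assay three similarly long pectins near 0, 55 and 80% DM from 0.01 to 2 mg/mL. Fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. Methylation can shift Km tenfold while changing Vmax much less, so rankings can vanish or reverse with concentration. Without saturation, report only Vmax/Km. Declining rates at high concentration may indicate calcium-induced thickening.

8. Plot activity against measured DM, showing Mn and substrate concentration. Accept a preference that survives size adjustment and agrees with the kinetics.

Limits: The size effect is correlational and may be absent for your enzyme. Matching size profiles need no adjustment. The placement of methyl groups remains unknown.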